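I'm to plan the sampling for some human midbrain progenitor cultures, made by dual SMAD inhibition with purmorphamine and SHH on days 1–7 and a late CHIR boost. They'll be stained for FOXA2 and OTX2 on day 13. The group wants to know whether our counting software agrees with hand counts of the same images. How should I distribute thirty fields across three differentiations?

A short treatment scored by early markers is a familiar trap, because such markers can shine while the thing they supposedly represent is missing. Engineered T cells can display a tracking protein and have almost none of the receptor encoded alongside it. Here, stopping purmorphamine at a week may well leave EN1 low despite abundant FOXA2 and OTX2, so these counts could exaggerate midbrain identity.

That matters only if my conclusion concerns identity, though. Mine concerns whether a program and a person find the same stained nuclei in the same picture. Whatever those nuclei lack, both counters face identical evidence.

I'll leave the schedule and stains alone. I'll take ten fields per differentiation, covering sparse and crowded areas, count them blind to the software's output, and examine the paired differences by batch and density.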